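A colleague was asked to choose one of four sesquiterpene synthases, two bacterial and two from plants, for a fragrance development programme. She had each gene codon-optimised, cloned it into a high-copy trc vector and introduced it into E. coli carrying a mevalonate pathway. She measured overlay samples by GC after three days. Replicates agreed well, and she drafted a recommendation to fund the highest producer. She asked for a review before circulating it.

Ranking enzymes in a standard trc vector is customary, but it can reflect how little synthase the cells make, even with optimised codons and many gene copies. The shortfall does not affect all candidates equally. Stronger expression may triple one enzyme's titre while adding only a fifth to another's, so the order could change.

Before recommending anything, she should put each synthase alone under T7 on a ColE1-type plasmid. The host must be a DE3 lysogen, and the FPP pathway should be held at moderate expression under lacUV5 on p15A. Each trc counterpart belongs in that same background. She should test several IPTG doses, although these cannot tune the two modules separately, and compare evaporation-corrected titres on days one, two and three.

Where soluble enzyme and titre rise while FPP falls, the original construct was short of synthase. Too few enzymes have been examined to predict the response from bacterial or plant origin, so all four need testing. The funding decision should rest on each candidate's better construct.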